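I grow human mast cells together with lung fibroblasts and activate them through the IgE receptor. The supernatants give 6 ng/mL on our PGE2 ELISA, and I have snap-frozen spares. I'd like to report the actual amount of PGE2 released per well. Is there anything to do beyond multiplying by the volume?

Activated mast cells make abundant PGD2, a close relative that your antibody may partly count as PGE2. Treat the kit as a relative prostaglandin readout, and send spares for liquid chromatography with tandem mass spectrometry. Have a known 2–3 ng/mL of PGE2-d4 added before extraction, and insist on chromatographic separation from PGD2, which shares PGE2's transition. Obtain concentration from the calibrated PGE2/PGE2-d4 area ratio, then multiply by well volume. Evidence for kit overestimation is mixed and may not extend to your cultures, so compare the assays on paired aliquots.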